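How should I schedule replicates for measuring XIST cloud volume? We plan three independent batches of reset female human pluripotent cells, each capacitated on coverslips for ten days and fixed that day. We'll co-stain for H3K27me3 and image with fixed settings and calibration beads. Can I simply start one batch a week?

Best answer: Microscope drift between sessions is the obvious concern, and your beads take care of it. Staggering can also mean that samples spend unequal times holding a newly established state. If that state decays, differences in age pass for differences between replicates.

The restored inactive X does erode during later expansion. For unknown reasons, XIST and H3K27me3 domains are lost faster in the Wnt-inhibiting medium XAF than in E8, which makes E8 the choice for growing these cells on. That problem needs time in culture after capacitation, however, and your batches get none. Each is fixed at the same stage, when roughly nine cells in ten should have an inactive X.

Start one batch a week, fix each on its tenth day, and analyse them as three biological replicates.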